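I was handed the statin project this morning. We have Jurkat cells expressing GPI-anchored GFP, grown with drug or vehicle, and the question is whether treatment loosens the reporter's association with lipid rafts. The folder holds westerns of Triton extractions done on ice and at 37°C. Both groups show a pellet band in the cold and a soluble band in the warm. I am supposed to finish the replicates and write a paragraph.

Would these blots look any different if the drug had weakened the association? Possibly not. On ice, a feeble association can be enough to keep a protein insoluble, and at 37°C even a strong one fails. More replicates won't fix that. I need a temperature in between, where normal association still holds and a weakened one lets go.

First I'll run vehicle cells alone at 15, 20, 25 and 30°C and pick the point where reporter begins to enter the supernatant. My first guess is 20°C, but support for it is slim and comes from a different organism. I'll lock in temperature and timing before touching treated cells.

Then I'll extract both groups at 4°C, my chosen temperature and 37°C, with matching cytosolic GFP cells. I'll wash log-phase cells and suspend them at 10⁷/mL in 150 µL of PBS with 1% Triton X-100, already at temperature. They get 10 minutes, with the middle tubes in a regulated block, because the bench drifts.

After 5 minutes at 1,000 × g, I'll save each supernatant and take up the pellet in 150 µL of extraction buffer. The supernatant gets another 10 minutes at 17,000 × g, at its extraction temperature. Each fraction then receives 50 µL of 4× sample buffer and 5 minutes at 95°C, and I'll blot 35 µL.

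I'll subtract background, divide pellet by soluble signal, and apply Welch's t-test to the middle-temperature ratios from at least three independent cultures per group. Pelleted cytosolic GFP would point to poor lysis or carryover. Reporter that stayed insoluble at 37°C would suggest aggregation or cytoskeletal binding, making the assay unsuitable.

If only the middle condition shifts, I'll write "weakened, but not abolished." I'll image the cells to confirm membrane localization, leave the mechanism open, and note that detergent resistance is an indirect stand-in for rafts.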